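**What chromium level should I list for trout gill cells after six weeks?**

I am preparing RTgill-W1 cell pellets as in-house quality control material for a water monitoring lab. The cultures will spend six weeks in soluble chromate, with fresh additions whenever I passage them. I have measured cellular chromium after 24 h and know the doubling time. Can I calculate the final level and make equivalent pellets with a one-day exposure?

A pellet's chromium reflects uptake, any losses and dilution by division, all under that culture's density and feeding history. Projecting from day one assumes that uptake per cell never changes. Yet passaged human A549 cells can settle near a third of their 24 h level despite redosing and reduced growth. Evidence for that fraction is slim, and you should not transfer it to trout cells, but you cannot assume a rise either.

Measure your long exposure first. Sample weekly for at least two weeks, continuing across passages until readings stabilise. Keep harvest density, medium volume and time since dosing constant, and divide chromium amount by total cell volume.

After subtracting untreated background, estimate the one-day dose as test dose × long-term burden / one-day burden. It may be below your maintenance dose. Test concentrations on either side at the same density, then interpolate.

Confirm agreement with sister pellets at week six. Also sample a day after feeding and before the next feed to catch swings, and check spent medium for depletion.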